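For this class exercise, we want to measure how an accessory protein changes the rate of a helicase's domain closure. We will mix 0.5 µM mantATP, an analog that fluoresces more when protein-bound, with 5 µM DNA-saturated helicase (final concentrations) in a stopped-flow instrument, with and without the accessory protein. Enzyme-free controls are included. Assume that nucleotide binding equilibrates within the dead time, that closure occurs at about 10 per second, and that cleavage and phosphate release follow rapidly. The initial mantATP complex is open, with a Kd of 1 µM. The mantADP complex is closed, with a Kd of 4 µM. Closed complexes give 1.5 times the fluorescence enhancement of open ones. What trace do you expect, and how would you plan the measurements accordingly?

The natural expectation is a fluorescence rise at about 10 per second, since closed complexes are brighter. Initial binding will not obscure it, because that finishes in the dead time, and with enzyme in tenfold excess there is only one turnover. Cleavage and phosphate release are fast, so closure limits the rate. But the product binds more weakly than the substrate, so we need to count how much nucleotide stays bound.

With 5 µM helicase, 0.5 µM nucleotide and a Kd of 1 µM, the binding quadratic gives about 82% bound at the start. Taking the open enhancement as one, the signal above free nucleotide is 0.82. At the end, a Kd of 4 µM leaves about 54% bound, and multiplying by 1.5 gives 0.81. The brightening is almost exactly cancelled by dissociation.

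Could we still catch a transient rise? We would if mantADP left slowly, but under the stated rapid equilibration, bright complexes never build up beyond their equilibrium share. I therefore expect an immediate offset above the enzyme-free control, followed by an essentially flat trace, even though the reaction proceeds at about 8 per second. I am confident of that within your assumptions. An accessory protein that merely altered nucleotide affinity could then produce a rise or fall, and students might think it had switched closure on.

Averaging more shots will hardly rescue a one percent change, and using less mantATP barely alters the bound fractions. Helicase concentration is what moves them. At 25 µM, about 96% is bound initially and 86% finally, so the enhancement climbs from 0.96 to 1.29, roughly a third. The observed rate also comes within about 4% of the true closure rate, making it less sensitive to affinity changes.

I would run the comparison at about 25 µM helicase, keeping mantATP at 0.5 µM and scaling up DNA and accessory protein to maintain saturation. Fit the exponential rises and compare their rate constants, expecting nearly 10 per second for the helicase alone.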